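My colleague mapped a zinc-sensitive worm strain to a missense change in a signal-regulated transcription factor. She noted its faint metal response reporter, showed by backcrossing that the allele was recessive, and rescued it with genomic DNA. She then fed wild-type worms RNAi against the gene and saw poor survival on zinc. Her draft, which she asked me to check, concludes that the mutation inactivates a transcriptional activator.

The RNAi went only into wild-type worms, and only survival was scored. Nothing tests whether the mutant protein itself keeps the reporter faint. A factor unable to switch from repression to activation would leave worms zinc-sensitive, as would its absence. Backcrossing and rescue cannot decide, because normal protein may outcompete the defective form.

I would ask first for both strains on RNAi and empty vector, with depletion confirmed and the reporter imaged. A brighter mutant would overturn her classification, even if its survival remained below normal.

Next she needs nulls, preferably two. Finding both missense/missense and missense/null more affected than null/null would establish a harmful activity. Her account of normal function should come from endogenous transcripts in nulls and wild type, with and without added zinc. Failed induction would show a positive role. If the null also lifts low basal expression in an upstream pathway null, a switch is supported.

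Her classification may hold, provided the allele is never worse than a null and effective knockdown does not revert it. For now, the draft should say "recessive missense allele" and omit "activator."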